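A marker is only known to be specific among the things it has been tested on. The surface protein CD14 serves to screen monocytes out of blood cell analyses. In liver, some T cells carry it too, so the same filter silently deletes part of the immune response.

Similarly, the antibody CC1 identifies the cells that insulate nerves. A day after spinal injury in mice, it can also stain nearby neurons, for unknown reasons, and inflate the count. Both labels catch an unexpected population.

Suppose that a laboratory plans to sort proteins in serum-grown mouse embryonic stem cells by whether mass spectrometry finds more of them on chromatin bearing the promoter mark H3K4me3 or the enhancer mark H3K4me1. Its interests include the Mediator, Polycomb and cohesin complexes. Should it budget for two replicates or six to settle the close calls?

The label here is "more H3K4me1", and the unexpected population is the Polycomb complex PRC2. Although it binds repressed promoters, it leans slightly toward that mark in these cells. Six replicates would only make a false enhancer call look secure.

The method reads marks wherever a protein lies, including far from its binding peaks. Polycomb proteins blanket regions low in both marks, so their near ties are real and will recur. The laboratory should begin with duplicates, report the ratio of the two scores, and flag every PRC1 and PRC2 subunit in advance. The spare effort should go into checking close calls against ChIP-seq binding maps, including several kilobases on either side.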